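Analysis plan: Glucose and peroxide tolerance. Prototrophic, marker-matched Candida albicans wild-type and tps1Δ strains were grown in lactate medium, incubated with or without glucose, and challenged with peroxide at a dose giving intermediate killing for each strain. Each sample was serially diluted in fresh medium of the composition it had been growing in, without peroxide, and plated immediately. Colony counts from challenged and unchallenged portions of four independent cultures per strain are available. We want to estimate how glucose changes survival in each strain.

A colony count includes only cells that survive both the challenge and the journey to the plate. Measured survival therefore equals true survival multiplied by the ratio of dilution recovery in stressed cells to that in unstressed cells. This matters when tps1Δ cells are moved into PBS, where they lose viability, apparently through hypoosmotic shock, to an extent that treatment could alter. Here the cells were diluted in their own growth medium, so they met no osmotic drop. That medium is also the reference against which another diluent would be judged. Ordinary normalization is appropriate, and no correction or repeat is planned.

1. Convert counts to colony-forming units per ml by dividing colonies by the volume plated in ml and multiplying by the fold dilution. Use plates with roughly 30 to 300 colonies, and average duplicate plates.
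2. Calculate survival by dividing each challenged value by the unchallenged value from the same culture and pretreatment. Giving glucose-treated cells their own denominator accounts for growth during pretreatment.
3. Divide survival with glucose by survival without it for each culture, and take the logarithm. Both values must come from the same peroxide dose.
4. Calculate the mean log ratio and its 95% t interval for each strain, treating independent cultures as the replicates. Back-transform these to fold changes and plot the individual cultures alongside them.
5. Read an interval wholly above one as protection and an interval wholly below one as sensitization. An interval spanning one leaves the direction unresolved.
6. Report each strain's result with its dose. Where doses differ, avoid treating raw survival percentages as a direct comparison between strains. Report samples without colonies as below the detection limit.

The resulting fold changes will be interpreted as effects of glucose on peroxide survival under the conditions tested.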